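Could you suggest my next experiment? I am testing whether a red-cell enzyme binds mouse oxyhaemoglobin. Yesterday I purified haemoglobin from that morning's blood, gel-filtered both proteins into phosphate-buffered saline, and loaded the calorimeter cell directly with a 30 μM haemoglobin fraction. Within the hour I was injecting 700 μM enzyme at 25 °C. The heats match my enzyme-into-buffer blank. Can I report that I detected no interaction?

Yes, you can report that calorimetry detected no binding under those conditions. A flat trace is suspect when oxyhaemoglobin has spent a night at millimolar concentration without reductant, which can abolish binding, probably through oxidative damage. Your fresh haemoglobin went straight from the column into the cell at 30 μM, so that concern does not apply. There is no reason to repeat the preparation with β-mercaptoethanol.

Proceed with the ordinary checks on a negative result. First, repeat the titration and its blank at another temperature, such as 15 °C, handling the proteins just as promptly. An interaction with almost no enthalpy change at 25 °C will often produce measurable heat at a different temperature.

Next, run a pull-down or an NMR binding experiment, since weak association can escape the calorimeter. Include a known haemoglobin binder as a positive control if you have one. If the enzyme remains negative, conclude that there is no detectable interaction, and state the buffer, concentrations and temperatures tested.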